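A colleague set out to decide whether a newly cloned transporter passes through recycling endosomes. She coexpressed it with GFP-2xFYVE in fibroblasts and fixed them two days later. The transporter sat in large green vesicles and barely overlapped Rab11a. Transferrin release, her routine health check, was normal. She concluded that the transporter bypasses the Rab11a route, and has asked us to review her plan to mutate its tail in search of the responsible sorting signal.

Low overlap with Rab11a arises either when a cargo avoids the recycling compartment or when the cell has stopped supplying that compartment. Supply from early endosomes requires PI3P, and expressed 2xFYVE sequesters this lipid. The outcome can resemble Vps34 inhibition, with Rab11a scattered and even transferrin collecting in enlarged, probe-positive early endosomes. Her large green vesicles fit that picture.

Her health check would miss this, because transferrin still escapes at normal speed, apparently by a direct route. Reanalysing faint cells would not settle it either, as central accumulation can fail at lower expression too.

The mutagenesis should wait for the following work.

First, and most importantly, she should repeat the localisation without the probe, identifying early endosomes with an EEA1 antibody.

Second, she should test the original condition beside untransfected neighbours, GFP alone and double C215S 2xFYVE, all of which should retain a cluster. This needs a 45-minute transferrin load, staining for Rab11a, Rab5 and γ-tubulin, and full confocal stacks so that subnuclear clusters are counted.

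Third, she should split background-corrected Rab11a into a juxtanuclear zone, a subnuclear zone and the periphery, expressing each as a fraction of the total. The juxtanuclear zone spans 90 degrees facing the centrosome and reaches out half a nuclear diameter. These fractions, and three-dimensional Manders overlaps of transferrin with both Rabs, should be plotted against probe intensity.

Finally, she should treat untransfected cells with 3 µM VPS34-IN1 for an hour, verify EEA1 release, and look for dispersal that reverses within about half an hour of washout. That establishes PI3P dependence in her cells.

The probe's effect on cargoes other than transferrin needs testing, so her idea may yet be right. It becomes worth pursuing if the transporter still avoids Rab11a in probe-free cells where transferrin reaches the cluster.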